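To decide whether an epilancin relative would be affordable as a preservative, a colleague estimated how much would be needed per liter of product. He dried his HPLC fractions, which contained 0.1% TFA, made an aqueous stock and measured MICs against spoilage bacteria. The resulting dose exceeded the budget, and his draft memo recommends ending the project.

The memo should wait, because its costs rest on the trifluoroacetate salt. That counterion persists through drying and can inflate an epilancin's MIC, and hence the projected dose, without directly affecting bacteria. He should dissolve a portion in 2 mM HCl, freeze it and lyophilize it fully, for three rounds or more. He can then prepare and quantify a stock in water. Improvement is not assured for relatives of epilancin 15X, so he should retest both salts in replicate at matching molarities, then recalculate the cost from the chloride salt's MIC.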